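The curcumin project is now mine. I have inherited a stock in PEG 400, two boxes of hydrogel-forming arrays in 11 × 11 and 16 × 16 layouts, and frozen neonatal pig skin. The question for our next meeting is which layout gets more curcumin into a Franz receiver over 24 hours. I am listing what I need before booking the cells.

Most people would reach for a weighted gauze basket, since it presses down and lets solution through. But arrays can work free beneath it before drawing water from the skin. They then remain unswollen in the PEG and pass nothing, so I might only be comparing which ones happened to stay put.

Instead, I will order 0.5 mm steel rings for swelling space and rigid grids measuring 28 mm by 0.5 mm, with about 60 mm² open centrally. With skin attached under a ring and resting on dental wax, I will insert each array for 30 seconds. Grid and donor follow, all clamped onto the receiver before I add 1 mL of stock and seal.

Sampling starts by 15 minutes, with co-solvent chosen from curcumin's solubility and no-needle controls alongside. I will measure insertion depth too, because denser needles may go in less deeply without delivering more.

These dimensions are only lightly tested. One pilot cell per layout should show whether the needles finish swollen and still in place.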